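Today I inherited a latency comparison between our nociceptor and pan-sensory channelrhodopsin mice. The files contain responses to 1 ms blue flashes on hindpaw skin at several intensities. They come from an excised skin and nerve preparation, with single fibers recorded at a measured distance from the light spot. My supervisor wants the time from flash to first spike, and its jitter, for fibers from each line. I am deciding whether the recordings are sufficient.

My first thought is whether flashes alone could hide something. They can when the question concerns withdrawal in an intact mouse, where lines that react similarly to a synchronous volley may behave differently under a slow ramp. One untested explanation is that touch input gets a chance to inhibit nociceptive signaling centrally.

But this tissue is excised. There is no spinal circuit combining inputs and no withdrawal, and the quantity requested is millisecond spike timing after a flash. An abrupt onset is exactly what defines that quantity. A ramp would mix the time taken to reach threshold into the delay, so I will use the recordings I have.

I will align the traces to light onset, check that each unit keeps a consistent spike shape, and measure the first spike on every trial. At matched intensities, I will calculate each fiber's median latency and use the SD as its jitter, reporting failures alongside. Then I will compare the lines, accounting for conduction distance and for fibers that came from the same mouse.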